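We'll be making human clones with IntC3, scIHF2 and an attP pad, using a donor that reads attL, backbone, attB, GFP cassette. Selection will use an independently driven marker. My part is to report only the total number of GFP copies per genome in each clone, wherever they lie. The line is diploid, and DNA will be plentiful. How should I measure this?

A donor with two usable sites can enter in more than one arrangement, which misleads any assay that presumes particular neighbours for the insert. IntC3 does appear to favour attL over attB, bringing the backbone along, so counting attB junctions could miss real insertions.

Your question, however, doesn't depend on the neighbours. Every one of these routes exchanges DNA at att sites outside GFP, and contributes one GFP sequence per donor inserted.

Use ordinary droplet digital PCR, with an amplicon inside GFP and a two-copy reference gene. Passage the clones until free plasmid has been diluted away, digest the DNA with an enzyme that cuts outside both amplicons, and report twice the ratio of GFP to reference.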